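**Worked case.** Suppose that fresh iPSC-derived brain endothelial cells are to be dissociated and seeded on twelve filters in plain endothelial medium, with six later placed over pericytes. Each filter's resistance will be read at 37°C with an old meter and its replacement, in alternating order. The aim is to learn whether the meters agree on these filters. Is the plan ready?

The cells will be measured soon after rough handling, and a response to handling can pass for a native property. Tissue dissociated for RNA sequencing, for instance, switches on stress genes even on ice. In these endothelial cells, replating without the ROCK inhibitor Y-27632 can halve resistance, and pericytes repair the deficit, thereby appearing to induce a barrier.

That mistake, however, requires someone to interpret the difference between monocultures and cocultures. Here each filter is compared with itself. The monocultures may well be weakened, but a weakened layer presents the same resistance to both instruments, and alternating the order balances any drift between readings.

The plan can run with its present medium. Subtract each meter's own blank reading, multiply by filter area, and plot the difference within each pair of readings against their mean.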